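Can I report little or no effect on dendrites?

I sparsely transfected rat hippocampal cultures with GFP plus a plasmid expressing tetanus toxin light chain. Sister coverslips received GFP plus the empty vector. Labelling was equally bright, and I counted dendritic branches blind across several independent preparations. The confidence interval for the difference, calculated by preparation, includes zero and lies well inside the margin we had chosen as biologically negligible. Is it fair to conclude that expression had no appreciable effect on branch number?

Yes, that is a fair reading of your data.

The time to doubt this sort of null result is when the only reference is a mutated, supposedly inactive light chain. In flies, there is limited evidence that the inactivated construct IMPTNT-V changes branching slightly, and it may have residual activity. Two groups can then resemble each other because both have shifted, and you need cells with only the reporter to tell.

Your sister coverslips received empty vector. There is no light chain in those cells to pull them toward the treated phenotype, so your subtraction already measures the change from a toxin-free baseline. You do not need another group to interpret it.

Report the mean difference, its interval and the margin you set beforehand, and plot the paired values for each preparation. The interval falling inside that margin is what supports your claim, since a nonsignificant test alone would not. Word the conclusion for dendritic branch number in the transfected cells at the age you examined.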